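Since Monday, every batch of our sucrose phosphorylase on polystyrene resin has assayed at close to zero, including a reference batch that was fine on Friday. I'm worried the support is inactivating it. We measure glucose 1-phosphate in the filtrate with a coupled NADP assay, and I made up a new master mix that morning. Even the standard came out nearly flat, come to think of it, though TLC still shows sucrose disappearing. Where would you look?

I'd look at Monday's master mix. The standard never touches the resin, so its flat response points to detection, and disappearing sucrose suggests your enzyme is still working.

The likeliest faults are these:

1. A coupling enzyme is missing or dead. Use fresh phosphoglucomutase and glucose 6-phosphate dehydrogenase, mixing ammonium sulfate suspensions before pipetting.
2. Magnesium or glucose 1,6-bisphosphate was left out. The mutase needs both, typically about 5 mM and 10 µM respectively.
3. The NADP is degraded or was swapped for NAD, or the buffer pH is wrong. Use fresh NADP at about 1 mM and check for pH 7 to 7.5.

The quickest test is to add glucose 6-phosphate to the suspect mix. A rise at 340 nm clears the dehydrogenase and NADP, leaving the mutase and its activators. If it stays flat, add fresh NADP, then fresh dehydrogenase, and see which restores it. Should a completely new mix also fail, try a fresh standard and check the instrument with NADPH or NADH.

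Once the standard reads properly, rerun Friday's reference batch, then the others. Keep all the resin, and freeze any filtrates you still have for remeasuring. If you need numbers meanwhile, follow fructose release by DNS or HPLC.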